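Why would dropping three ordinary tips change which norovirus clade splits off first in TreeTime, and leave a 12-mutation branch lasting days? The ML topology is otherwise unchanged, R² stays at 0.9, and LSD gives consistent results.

My best bet is that TreeTime is switching between nearly tied roots. By default it reroots using root-to-tip regression, which ignores shared ancestry and can misplace the root even under a good clock. Three ordinary tips can tip the balance while R² barely moves. A misplaced root can then squeeze a well-supported branch into days. LSD estimates the root and dates together, which probably explains its consistency. At typical norovirus rates, 12 mutations represent several months across the genome, or over a year in VP1.

Check whether the squeezed branch lies on or beside the path between the two roots, then work through these:

1. Test the root. Run LSD with root search enabled, give both tip sets that root, and run TreeTime with --keep-root. Fixing the rate alone won't reliably correct a bad root. If the order stabilises and the branch lengthens, keep that root, ideally confirmed with a close outgroup.
2. Test the optimisation. If the branch stays squeezed, try --max-iter 10 and --branch-length-mode input, then set --clock-rate to the LSD estimate. Add --keep-polytomies if the basal branches are near zero, since their resolution can also change the order.
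3. Look for real clock conflict. Check the dates of the earliest tips below that branch and where the 12 changes fall. Clustering suggests misalignment or recombination, so realign or date ORF1 and VP1 separately. Scattered changes favour rate variation, so try --relax 1.0 0.

If it remains unstable, report the LSD dates with intervals and call the first split unresolved, or use BEAST to quantify root uncertainty.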